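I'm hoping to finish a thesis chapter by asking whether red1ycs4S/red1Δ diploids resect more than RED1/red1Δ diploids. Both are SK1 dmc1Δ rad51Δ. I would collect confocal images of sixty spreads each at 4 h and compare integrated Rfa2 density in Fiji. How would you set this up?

Build the chapter around a CCT6 Southern. Less Red1 means more nuclei with big Rfa2 clumps in DAPI-faint areas, and even non-resecting rad50S cells often have these, so integrated density can't answer your question.

For each diploid, find what fraction of the lane lies in bands above the parental band at 4 h, then take away the 0 h fraction. Measure breakage too. Raise your imaging to at least 100 Zip1-positive nuclei each, include matched rad50S spreads, and list clumps apart from foci and tracks. Let the DNA decide who resects more.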